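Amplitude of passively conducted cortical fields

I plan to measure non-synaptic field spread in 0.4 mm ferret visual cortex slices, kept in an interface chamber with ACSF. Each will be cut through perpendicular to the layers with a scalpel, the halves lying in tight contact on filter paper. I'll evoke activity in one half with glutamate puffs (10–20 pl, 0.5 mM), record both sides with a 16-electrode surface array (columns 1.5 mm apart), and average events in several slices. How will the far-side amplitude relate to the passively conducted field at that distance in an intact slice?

The logic of a transection control comes from tissue such as hippocampal slices, where cutting removes axonal transmission but leaves an extracellular path for current. It relies on that path being continuous and approximately resistive, and on the source surviving the cut. Ferret cortex should meet those conditions. It has long horizontal connections, but a complete cut severs them, while slow field potentials travel mainly through extracellular fluid.

The main question is whether the cut itself changes that path. An air gap would insulate, and a wide pool of ACSF, which is several times more conductive than cortex, would shunt the field. With the halves in tight contact on wet filter paper, though, you should have a fluid seam of perhaps tens of micrometres and a damaged margin of roughly 100 µm. Both still conduct and are thin compared with your 1.5 mm column spacing. My rough estimate is an amplitude change of ten or a few tens of percent at most. A severalfold error would need a real gap or pooled fluid. The wet paper also shunts current, but does so equally under an intact slice.

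The cut could also shrink the source by damaging cells or removing recurrent connections. That matters mainly for puffs right beside it, so stimulate a few hundred micrometres or more away and express the far-side signal relative to the near-side response. Glutamate crossing the seam is unlikely to contribute, because 10–20 pl is a droplet only about 30 µm across, quickly diluted and taken up.

The far-side amplitude should therefore approximate the passive field that a comparable source would produce at that distance in an intact slice. Expect a small signal that falls steeply with distance and has essentially no delay. The total response in an intact slice may be larger because it also includes synaptically propagated activity.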